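Staining for cxcr4b is meant to show whether a zebrafish embryo has made progenitors of the habenulae, a pair of brain structures. Neighbouring pineal neurons carry the marker too, and account for most early staining. Unless the pineal is outlined separately, an embryo missing the progenitors can appear intact.

QUMA-1 is meant to reveal RNA folded into four-stranded structures, as it does in human cells. In fixed malaria parasites it also lights up DNA, and so overstates the RNA. With either stain, a signal assumed to have one source has two.

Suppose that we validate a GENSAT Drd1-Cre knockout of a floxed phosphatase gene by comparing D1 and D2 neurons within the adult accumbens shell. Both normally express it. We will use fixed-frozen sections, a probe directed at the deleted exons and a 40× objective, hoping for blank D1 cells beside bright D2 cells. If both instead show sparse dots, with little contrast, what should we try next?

The expected contrast depends on a promoter respecting the boundary between two cell types. When a label crosses such a boundary, refining the detection cannot restore the distinction. D2 neurons may be our unacknowledged second population, as the pineal and DNA were above, and we could mistake loss in both types for weak staining or failed deletion. Identifying the cells is not enough here, because missing expression can only be judged against other animals.

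This driver can take a floxed transcript out of most shell D2 neurons, possibly by early recombination or indirect downregulation. Evidence is limited to one gene, so test ours as follows.

1. Repeat the hybridization with Cre-negative and germline-null tissue alongside, co-labelling Drd1 and Drd2.
2. Check whether the probe extends into retained exons. About a fifth of null cells can score positive.
3. Set thresholds on both references and score blind.
4. Calculate (conditional − null)/(Cre-negative − null) for each type. If both values are low, report loss in both, and assign no phenotype to D1 cells alone.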